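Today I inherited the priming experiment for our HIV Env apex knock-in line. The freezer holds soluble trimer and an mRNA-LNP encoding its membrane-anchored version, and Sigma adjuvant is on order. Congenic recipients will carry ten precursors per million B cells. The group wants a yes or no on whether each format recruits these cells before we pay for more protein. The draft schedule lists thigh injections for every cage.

The donor cells I count in a germinal center (GC) get there because a few precursors met their epitope in recognizable form. A zero can therefore reflect delivery as well as the immunogen. Apex trimer in Sigma adjuvant can be nearly silent intramuscularly and still prime intraperitoneally at the same dose. Perhaps the trimer loses its structure in muscle, but that is untested. Following the draft could make me reject a good protein, so the essential change is to give it intraperitoneally and read the spleen.

1. I'll confirm splenic precursor frequency in spare recipients and immunize 24 hours after transfer.
2. For each protein dose, I'll dilute 10 μg in 100 μL of PBS, add 100 μL of adjuvant, and mix for at least 25 minutes.
3. I'll inject the 200 μL into the lower right abdomen, using a 26–27G needle at about 30°.
4. The mRNA mice will get 10 μg in 100 μL total across the thighs, within our approved volumes. A third group will get intramuscular protein as a route control.
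5. I'll take spleens from intraperitoneal mice and inguinal nodes from the rest. Day 8 covers early protein priming, day 13 the comparison, and day 42 persistence.
6. I'll calculate 100 × donor GC B cells / all GC B cells, and check specificity with antigen and epitope-knockout probes.

If the protein looks negative, host GCs won't reassure me that the apex survived. I'll want epitope-specific serum IgG results and an intraperitoneal positive control at about 100 precursors per million. Even by this route, I should expect weak responses if frequency drops toward one per million or affinity is low.

My report will compare regimens, because route, tissue, effective dose, and anchoring all differ. Support for the route effect is narrow, so my third group checks it locally. None of this predicts failure in primates.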